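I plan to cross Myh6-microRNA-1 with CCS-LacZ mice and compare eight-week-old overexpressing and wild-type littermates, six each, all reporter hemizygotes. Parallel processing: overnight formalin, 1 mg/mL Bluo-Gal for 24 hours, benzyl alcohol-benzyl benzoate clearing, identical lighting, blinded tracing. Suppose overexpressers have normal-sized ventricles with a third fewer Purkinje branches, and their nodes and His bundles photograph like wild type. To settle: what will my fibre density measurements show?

The normally stained nodes and His bundles are the useful detail. Fibres are visible only through LacZ, so heart-wide reporter suppression by microRNA-1 could mimic branch loss. However, the proximal conduction system also expresses Myh6 and uses the same reporter. Suppression strong enough to erase a third of the branches should also fade those structures, at least at their thin margins, yet they match wild type under identical processing. General dimming is therefore unlikely.

Since ventricular size is unchanged, branch density should be about two-thirds of the wild-type value. Traced fibre length per area should fall roughly in step if the remaining branches are of similar length, indicating a hypoplastic peripheral Purkinje network.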